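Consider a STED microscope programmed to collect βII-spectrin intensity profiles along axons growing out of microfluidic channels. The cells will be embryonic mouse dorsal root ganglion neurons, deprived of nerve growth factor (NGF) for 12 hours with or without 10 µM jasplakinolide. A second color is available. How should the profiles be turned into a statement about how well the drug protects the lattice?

An axon of length L has spectrin staining along length S. Stained profiles yield periodicity P, which says nothing about coverage, C = S/L. Including empty profiles mixes absence with disorder, so two numbers are needed.

In ordinary cultures of these neurons, 12 hours of deprivation lowers P alone, while this drug dose preserves P but lowers C through occasional gaps. Changing microscopes cannot remove that distinction.

Since L must include unstained stretches, it has to come from another marker. Therefore trace distal axons by tubulin, and compare C and P separately against matched vehicle, with and without NGF.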